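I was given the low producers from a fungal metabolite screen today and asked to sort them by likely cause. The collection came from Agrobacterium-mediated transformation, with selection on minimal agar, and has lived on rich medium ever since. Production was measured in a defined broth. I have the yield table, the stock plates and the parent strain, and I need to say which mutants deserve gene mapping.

These strains began on crowded plates, where untransformed hyphae and bacteria may have fed mutants unable to grow alone. Rich medium would preserve those auxotrophs, and the screen would collect nearly all of them, since starving cultures produce little. The feeding is conjecture, but I cannot treat selection as proof of nutritional independence.

I will purify each hit from one spore, confirm that bacteria are absent, and spot equal numbers of washed spores separately on rich and minimal media, with the parent as control. Strains thriving only on rich medium get supplements. If one restores both growth and yield, I will classify the defect as nutritional.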